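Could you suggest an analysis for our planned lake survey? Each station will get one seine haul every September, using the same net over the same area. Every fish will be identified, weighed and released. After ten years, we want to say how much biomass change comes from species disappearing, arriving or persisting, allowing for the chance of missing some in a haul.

With one observation per occasion, chance and real change arrive mixed together. An allowance for chance that is calculated across occasions can absorb both, leaving too little change to report. For example, reshuffling fish between years while keeping haul totals would reproduce a general thinning of the stock. Subtract that, and an emptying lake could appear stable.

Calculate the allowance inside each haul, which you can do from the records after releasing the fish. Randomly assign individuals to two nonempty sets, drawing the first set's size from a Poisson distribution with mean half the haul. Biomass of species found only in the first set counts as lost, that of species only in the second as gained, and the remaining difference belongs to shared species. Repeat in reverse. Treat these as comparisons zero years apart, then compare the same sets between years, first with first and second with second, and regress each component on elapsed years.

Because fish shoal, I suspect that these halves will understate the noise. Take duplicate hauls at a few stations, halve them likewise, and check whether halves from different hauls disagree more.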